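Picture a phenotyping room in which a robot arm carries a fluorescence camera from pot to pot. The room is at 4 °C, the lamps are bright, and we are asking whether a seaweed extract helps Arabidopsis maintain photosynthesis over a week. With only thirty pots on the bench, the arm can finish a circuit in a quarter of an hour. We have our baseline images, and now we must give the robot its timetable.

You might let it circle continuously, since its flashes add hardly any light. But every visit fires a saturating pulse, and revisiting chilled plants within the hour can appreciably suppress the photosynthesis you came to measure. So park the arm until 60 minutes have passed between visits. Keep any daytime darkening to roughly two minutes, because more can itself be stressful. The evidence here is sparse, so reserve some pots for predawn readings alone. If your hourly pots slip below them in morning Fv/Fm, or in one final daytime efficiency reading, visit less often.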